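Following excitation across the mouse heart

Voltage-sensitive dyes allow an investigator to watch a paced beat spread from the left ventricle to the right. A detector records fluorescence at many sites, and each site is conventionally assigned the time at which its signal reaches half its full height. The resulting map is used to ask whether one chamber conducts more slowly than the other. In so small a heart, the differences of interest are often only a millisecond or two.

Each optical trace arises from a volume of tissue extending below the surface. When a single wavefront crosses that volume, the rise is uniform and half height marks activation accurately. The right ventricular wall, however, is thin enough that the septum probably contributes too. The trace then often shows a rapid phase followed by a gradual one, which enlarges the amplitude and makes the half-height time some 2 ms late. An apparent delay of this size may have no basis in conduction.

Analysis should therefore begin with shape. Using a fast dye, rapid sampling (10 kHz suffices) and minimal filtering, locate the two-phase upstrokes and see whether they coincide with late regions. Then redefine activation throughout as the peak Savitzky–Golay derivative, choosing the shortest stable window and checking that it selects the rapid phase. Recalculate delays and velocities, and report both versions.

Roughly half the error persists. These magnitudes are provisional and should never be subtracted as constants. A small lag in a two-phase region counts as real only when the steepest downstrokes of unipolar electrograms confirm it.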